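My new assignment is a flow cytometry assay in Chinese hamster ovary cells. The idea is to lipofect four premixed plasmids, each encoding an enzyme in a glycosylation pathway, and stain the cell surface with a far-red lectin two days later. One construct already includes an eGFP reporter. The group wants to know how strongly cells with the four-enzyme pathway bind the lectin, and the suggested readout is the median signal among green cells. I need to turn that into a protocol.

The main thing I have to establish is whether a green cell usually expresses the other three plasmids. Premixing does not ensure it. For A549 cells a day after unoptimized lipofection, only about one expressing cell in three shows all four, although some may express the missing reporters too weakly to register. I cannot carry that number over to hamster cells at two days, but anything similar would put my median at risk of describing partial pathways.

Increasing the dose is tempting. However, quadrupling DNA and lipid does not improve the complete share in A549, so I will start with 2 µg altogether per million cells and spend the effort on a pilot.

First I will add eCFP, mOrange and mCherry reporters to the three unmarked plasmids, keeping far-red free for the lectin. I need a cytometer that can resolve these, and four single-plasmid transfections, along with unstained and lectin-only cells, for unmixing.

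Next I will make four control mixtures, each lacking one plasmid. Each sets the gate for its absent color. I should be ready for dimmer signals in the full mixture, perhaps half of what the single transfections give.

Then I will run the full mixture with our actual reagent and timing, and calculate the number of cells positive for all four colors divided by the number positive for eGFP. For this median, I would want about nine in ten green cells to be complete. That is my own requirement for the assay, and I will fix it before looking.

I will also note the quadruple-positive fraction of all live single cells. Dividing my target of 5,000 complete cells by that fraction tells me how many to acquire.

Four gates are a workable way to identify the cells, though they might not change the lectin result much. If green meets my requirement, I will use it alone. If it does not, I will report the median from cells inside all four gates.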